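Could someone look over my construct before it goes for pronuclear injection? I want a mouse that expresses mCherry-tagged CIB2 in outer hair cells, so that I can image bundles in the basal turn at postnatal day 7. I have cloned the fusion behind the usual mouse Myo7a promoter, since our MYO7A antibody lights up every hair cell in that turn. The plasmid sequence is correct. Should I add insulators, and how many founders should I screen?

Best answer: Change the promoter first. It follows only the canonical Myo7a isoform, so it is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. Your antibody detects several isoforms, and the basal outer hair cell signal apparently comes from another start site. Insulators and extra founders are unlikely to help.

Build CAG, a loxP-flanked stop cassette, your fusion and polyA, in that order, and cross to Atoh1-Cre or Gfi1-Cre. Then confirm mCherry in the basal outer rows at day 7.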